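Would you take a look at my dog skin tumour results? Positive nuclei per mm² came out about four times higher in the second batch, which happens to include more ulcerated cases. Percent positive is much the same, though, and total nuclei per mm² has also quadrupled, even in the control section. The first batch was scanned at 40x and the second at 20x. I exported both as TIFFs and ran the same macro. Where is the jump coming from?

It's almost certainly pixel calibration. A 20x pixel covers four times the area of a 40x pixel, so applying the 40x scale to both quadruples the density while leaving percentages alone. Ulceration wouldn't change your control.

1. Get each batch's pixel size from the original scans, typically about 0.25 µm at 40x and 0.5 µm at 20x, and allow for any export downsampling.
2. Check the TIFFs (Image > Properties in ImageJ) and remove any hard-coded or global scale from the macro.
3. Rerun with the correct scales, converting any pixel-based size filters and blur radii too. Ideally, downsample the 40x images to match so detection is comparable.

The control densities should then agree. Dividing batch two by four is fine for a preview, but report the rerun.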